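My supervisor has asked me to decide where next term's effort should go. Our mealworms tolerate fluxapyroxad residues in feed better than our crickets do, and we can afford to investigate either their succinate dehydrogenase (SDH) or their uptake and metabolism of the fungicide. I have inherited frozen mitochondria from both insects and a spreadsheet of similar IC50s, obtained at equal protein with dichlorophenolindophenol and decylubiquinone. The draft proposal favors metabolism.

That choice assumes the enzymes really are equally sensitive, and I can't tell yet. Fluxapyroxad was competing against added quinone, which could have inflated one insect's IC50 more than the other's. I don't know by how much, so I need curves with only the membranes' own quinone.

I'll use succinate:cytochrome c reductase and equalize starting SDH activity, which equal protein never guaranteed. With cyanide and rotenone present, I'll preincubate in 10 mM succinate, then add a wide fungicide series at constant DMSO. After that incubation comes 50 µM oxidized cytochrome c. Slopes at 550 nm, minus malonate blanks and divided by vehicle rates, will give me the curves.

Could complex III fool me? Parallel curves on 20 mM glycerol-3-phosphate will tell, since they need it and native quinone but no SDH. Much higher IC50s would clear it. Otherwise I must test complex III and glycerol-3-phosphate dehydrogenase separately.

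If mealworm SDH proves clearly less sensitive, the enzyme deserves the term, though metabolism could still matter. If the insects still match, I'll back the draft.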